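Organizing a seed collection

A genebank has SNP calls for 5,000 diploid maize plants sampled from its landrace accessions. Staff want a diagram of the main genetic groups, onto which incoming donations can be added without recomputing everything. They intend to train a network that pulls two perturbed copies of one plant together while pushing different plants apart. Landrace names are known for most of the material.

The choice of perturbation deserves the most care. Setting calls to missing is the customary choice, but used alone it can misplace several times as many new samples as allele flipping does. Raising the missing fraction does not close the gap. One untested explanation is that exact remaining calls identify the plant, whereas unannounced changes force the network to tolerate differences like those among kin.

Build each copy afresh in every batch:

1. Sample a flipping rate and a masking rate independently, each uniform on 0 to 0.99.
2. At the first rate, replace dosages 0 and 2 with 1, and replace 1 with 0 or 2 by a coin toss. Keep this wide range even though no assay errs so often.
3. At the second rate, set calls to missing.
4. One-hot encode the three dosages and the missing state.

The benefit may differ in maize, particularly with weakly separated groups or few markers. Measure it by withholding plants and predicting their landrace from the three closest training plants, with and without flipping.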